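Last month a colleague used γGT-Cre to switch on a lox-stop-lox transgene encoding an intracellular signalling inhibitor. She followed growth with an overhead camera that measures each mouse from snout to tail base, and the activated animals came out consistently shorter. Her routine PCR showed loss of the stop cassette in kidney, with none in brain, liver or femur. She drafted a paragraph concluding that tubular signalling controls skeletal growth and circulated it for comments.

The conclusion is premature, because the camera largely measures spine, where γGT-Cre can act without recombining in femur. Even brief embryonic activity would remove the stop cassette permanently. Support for this concern comes from a single floxed gene, so she should check her allele directly. She should assay spine from several animals, examine pups for curled tails, and radiograph both groups for fused or wedged vertebrae. If spine is positive, snout-to-tail-base length may be confounded. Shorter unrecombined femurs, together with altered minerals or hormones, would better support a renal contribution.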